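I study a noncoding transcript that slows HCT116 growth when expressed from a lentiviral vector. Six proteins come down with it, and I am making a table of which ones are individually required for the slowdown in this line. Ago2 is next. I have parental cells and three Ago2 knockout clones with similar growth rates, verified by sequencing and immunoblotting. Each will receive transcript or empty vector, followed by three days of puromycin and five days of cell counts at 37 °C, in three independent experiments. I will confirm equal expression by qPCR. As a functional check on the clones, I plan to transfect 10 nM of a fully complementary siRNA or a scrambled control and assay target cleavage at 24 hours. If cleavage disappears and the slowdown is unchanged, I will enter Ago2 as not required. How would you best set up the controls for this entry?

An unchanged slowdown is informative only if the clones really lack Ago2 and have room to grow more slowly. Sequencing and immunoblotting address the first point, and their similar growth rates address the second. Three clones make a clonal peculiarity unlikely to decide the answer. Giving each line its own empty vector accounts for transduction and puromycin, while qPCR will show whether any line simply received more transcript.

Losing Ago2 can leave more small RNA available to Ago1, Ago3 and Ago4, which may take over some of its work. The transcript could therefore use Ago2 in parental cells and still slow the knockouts. That would matter if you were claiming that Ago2 plays no part, or that the mechanism is independent of Argonautes. But your table asks whether each protein is individually required in this line. If its relatives can stand in for it, then "not required" is correct, and knocking them out would answer a different question.

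Could those relatives confuse the functional check? They can repress a fully complementary target and promote its decay, so some knockdown might persist without Ago2. You are assaying cleavage, however, which with an ordinary siRNA depends overwhelmingly on Ago2. Parental cells provide the positive control, and the scrambled siRNA sets the background. A failed transfection could mimic lost cleavage, but your evidence for the knockout also rests on two independent measurements.

That leaves what counts as unchanged. Five days of counts let you estimate a growth rate for each culture, provided it remains below confluence. Compare transcript with empty vector within each line and experiment, then report the uncertainty on the difference between clones and parents, so that a noisy partial rescue is not read as no rescue.

I am confident that your controls fit the claim, and I would run them as planned. If cleavage disappears and all three clones slow about as much as the parents, enter Ago2 as not individually required in HCT116.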